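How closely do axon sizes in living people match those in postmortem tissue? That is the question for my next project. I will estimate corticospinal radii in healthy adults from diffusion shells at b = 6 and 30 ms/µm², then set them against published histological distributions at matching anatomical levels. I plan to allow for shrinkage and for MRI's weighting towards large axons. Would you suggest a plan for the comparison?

People commonly place one repeatable MRI radius beside the histology, but the verdict then depends on which estimator they happened to choose. In the healthy corticospinal tract, spherical-mean values typically sit some 10% above spherical-variance values, with little agreement in their along-tract patterns. You could mistake model error for shrinkage, or a chance match for validation.

Start by testing MRI against itself. Obtain both radii from the same shells, averaging harmonic coefficient norms over coherent segments with strong signal. Leave out crossings and avoid voxelwise comparisons. Quantify agreement through paired tests and Lin's concordance.

Then feed your software simulated cylinders with matching protocol and noise, and repeat the real analysis across parallel diffusivities of 2.0–2.6 µm²/ms. A wrong synthetic radius or a vanishing discrepancy calls for better acquisition or fitting first.

Even if variance lands nearer the histology, that does not make it purely axonal. It suppresses somas in simulations, yet astrocytes and oligodendrocytes there increase both estimates. If the discrepancy holds, plot both beside the histology as effective MR radii, without assigning it a biological origin.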